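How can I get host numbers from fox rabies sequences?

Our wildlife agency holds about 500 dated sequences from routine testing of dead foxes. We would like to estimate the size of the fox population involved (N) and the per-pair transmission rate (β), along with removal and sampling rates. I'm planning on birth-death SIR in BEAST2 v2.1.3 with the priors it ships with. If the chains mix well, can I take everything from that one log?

**Best answer:** Get N and β from approximate Bayesian computation with a tree-shape kernel, and use your log for removal and sampling. Given idealized simulated outbreaks, the setup you describe returns about five times too many hosts and typically a β about ten times too small, with chains that converge perfectly well. The kernel approach does much better on those two in simulation, though worse on removal and sampling.

Make a rooted, time-scaled maximum-likelihood tree first. Then run about 10,000 chain steps with bounded uniform priors, simulating ten trees per step and randomly cutting each down to your number of tips. Ladderize them all, yours included, and divide each tree's branch lengths by their mean. Score each proposal by its average normalized subset-tree kernel against your tree, using decay 0.35 and branch-length tolerance 2. Gradually tighten the separate acceptance tolerance from 0.02 to 0.01.

Simulations don't establish either method's accuracy in real foxes, and experience differs from lab to lab. Feed your BEAST2 setup several simulated alignments resembling yours and compare its answers with the known inputs. Meanwhile, start the slow kernel run, and give your agency its N and β with intervals.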